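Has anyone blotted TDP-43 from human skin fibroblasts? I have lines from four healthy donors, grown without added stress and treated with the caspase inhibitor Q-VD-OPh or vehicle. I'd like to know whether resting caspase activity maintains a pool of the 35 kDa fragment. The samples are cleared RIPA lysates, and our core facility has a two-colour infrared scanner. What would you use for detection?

Try Abcam ab57105 first (1:1,000, overnight, 4°C), followed by an infrared anti-mouse secondary. You're looking for a decrease in something already scarce. The customary Proteintech 10782-2-AP may show only full-length protein at resting levels, despite immunogen overlap with the fragment, making even a large decrease invisible.

Reports are mixed, and this preference comes from neural cells, so test both antibodies on spare vehicle lysate. Keep whichever still gives a quantifiable 35 kDa band at about a third of your normal load. An empty lane there doesn't prove that fibroblasts lack cleavage.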